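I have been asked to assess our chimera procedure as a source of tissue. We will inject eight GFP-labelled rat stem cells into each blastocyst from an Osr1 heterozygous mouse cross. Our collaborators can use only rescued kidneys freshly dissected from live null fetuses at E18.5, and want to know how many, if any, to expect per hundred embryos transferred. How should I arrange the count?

A long stretch of development will pass unobserved, and a final count misses any success that arises and disappears along the way. That is likely here. Rat cells rescue these kidneys only at roughly 30–40% tail chimerism or more, and such embryos reportedly do not survive beyond E14.5. To ask whether the cells can build a kidney at all, I would collect at E13.5.

But the loss misleads only if the vanished embryos belong in my answer. An embryo that forms kidneys and then dies gives these collaborators nothing, so even a zero would correctly describe their supply.

I will collect at E18.5, genotype the live fetuses, count kidneys in the nulls, and report usable kidneys per hundred embryos transferred.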